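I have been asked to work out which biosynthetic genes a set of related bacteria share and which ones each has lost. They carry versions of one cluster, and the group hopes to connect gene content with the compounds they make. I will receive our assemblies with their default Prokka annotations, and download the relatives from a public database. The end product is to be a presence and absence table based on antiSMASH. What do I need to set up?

The input matters most. If I hand antiSMASH the Prokka files, it will use their gene calls. Default Prokka throws out coding sequences that overlap a predicted RNA, even a short tRNA on the other strand. An intact gene would then enter my table as a loss, and we might build a chemical explanation on it. So I will start from bare DNA.

First, I will collect an unannotated FASTA for every strain. That includes the public genomes, whose annotations could have the same hole.

Second, I will run each one into its own directory:

`antismash --taxon bacteria --genefinding-tool prodigal --output-dir strainA_raw strainA.fasta`

Third, I will pair genes across clusters by protein similarity and order. The group will want its familiar locus tags, which I can copy over by coordinates and strand.

Fourth, I will search for each gene that still seems absent with tblastn, using a relative's protein against the assembly. No cell gets a zero before that search.

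Fifth, to learn whether our existing files are affected, I will also run antiSMASH on the Prokka GenBank files and compare coordinates, looking hardest at long gaps containing only a tRNA. I cannot predict whether I will find any. Where the lists agree, the old annotation is unaffected in that region.

If a conflict does turn up, close homologues in the same position will count in the gene's favour. I would suspect the tRNA if it lay antisense to the gene, paired poorly in its stems and had better-formed counterparts elsewhere. My score need not wait on that, as Prokka removes the gene for real and spurious tRNAs alike. Any argument about enzyme activity would need its own experiment.

I will request the FASTA files today, and score any well-supported gene found only in those runs as present, with the conflict noted.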